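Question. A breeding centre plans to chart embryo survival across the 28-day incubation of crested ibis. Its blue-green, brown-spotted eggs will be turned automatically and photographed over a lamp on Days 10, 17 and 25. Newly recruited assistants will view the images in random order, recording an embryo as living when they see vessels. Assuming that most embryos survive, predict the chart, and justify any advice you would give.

Model answer. The method equates being alive with displaying a small feature through a partly opaque barrier. Any such measure follows the feature's visibility as well as the subject's condition, and each missed detection adds to the apparent losses.

Here spots and limited image quality probably mask vessels, so survival will be underestimated. The shape of the chart depends on a particular fact about ibis: vessels become visible around Days 13–16 and regress from Day 21. Apparent survival should therefore be very low on Day 10, higher on Day 17, and lower again on Day 25. The rise is biologically impossible, but the fall could be mistaken for late mortality.

The assistants should instead judge the air-cell boundary in blunt-end photographs, using references of the same age. A crisp border suggests life even without vessels, while an indistinct one suggests death or infertility. Because it sharpens over Days 7–12, blurring on Day 10 is inconclusive. Doubtful eggs should be viewed from the pointed end, where a uniformly dark shadow with a distinct edge supports life. The evidence comes from one facility and does not establish the boundary as a sufficient test, so each assistant should first score known living and dead eggs blind.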